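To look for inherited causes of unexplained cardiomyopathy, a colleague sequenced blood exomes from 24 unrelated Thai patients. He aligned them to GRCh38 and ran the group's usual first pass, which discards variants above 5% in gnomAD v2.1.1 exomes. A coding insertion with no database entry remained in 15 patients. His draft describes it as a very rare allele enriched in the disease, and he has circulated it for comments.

The draft has not shown that the insertion is rare. An older release can entirely miss a common allele, so an ordinary polymorphism could produce this result. He should normalize all calls and reannotate them against current gnomAD exomes, gnomAD genomes and a Thai population panel, setting aside variants above 5% in any ancestry-matched source after checking entry quality. Comparing old and new removals will show how much his list was affected. If the insertion is still unlisted, its frequency remains unknown until he examines identically processed local controls.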